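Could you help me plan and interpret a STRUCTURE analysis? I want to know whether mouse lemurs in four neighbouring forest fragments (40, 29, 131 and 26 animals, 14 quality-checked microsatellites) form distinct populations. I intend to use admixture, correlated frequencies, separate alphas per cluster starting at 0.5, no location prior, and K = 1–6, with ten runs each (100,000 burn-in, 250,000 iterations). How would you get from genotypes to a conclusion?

I'd first consider the uneven sampling, since 131 of the 226 animals come from one fragment. STRUCTURE can split a large sample and merge small ones when it assumes equal contributions from all clusters. Separate alphas starting at 0.5 relax that assumption, so I wouldn't expect this fivefold imbalance to drive the result.

Next I wonder about relatives, because female mouse lemurs often stay near kin. A few related pairs won't matter much, as it usually takes a sizeable family to create a cluster. I'd pursue this if a small cluster mapped onto neighbouring traps. Weak differentiation is the more relevant limit: with 14 loci and no location prior, an FST below roughly 0.02–0.03 could go undetected.

I'd run your plan as written. After confirming that alpha and likelihood have stabilised, I'd plot mean log probability against K, using delta K only as support because it cannot select K = 1. Then I'd align the ten runs with CLUMPAK, plot individual ancestry by fragment for each plausible K, and compare this with pairwise FST. If support clearly improves beyond K = 1 and animals consistently assign to clusters matching fragments or groups of fragments, I'd conclude that those are genetically distinct populations. Gradually changing ancestry would suggest differentiation with distance. If K = 1 fits best and higher values give everyone similar ancestry proportions, I'd report no detectable subdivision, which could reflect either continuing gene flow or isolation too recent to register.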